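An assay that must touch its target will undercount any target that is covered up. Certain tagged proteins, for example, run straight through the nickel column meant to catch them. They are soluble and present, but the tag is possibly inaccessible, and treating the extract with a mild detergent improves the yield.

Tests for a protein's lipid anchor can fail similarly. The anchor should pull the protein into a detergent phase, yet part of an aggregated sample stays in the water, probably with its lipid enclosed. Unfolding the protein beforehand corrects the separation.

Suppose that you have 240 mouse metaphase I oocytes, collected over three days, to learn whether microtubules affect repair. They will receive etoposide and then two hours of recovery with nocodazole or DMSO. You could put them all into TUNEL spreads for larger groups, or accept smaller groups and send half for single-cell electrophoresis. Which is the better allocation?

The comparison spans samples that may be packed differently, and more replicates only measure a packing bias more precisely. DNA ends are our tag or anchor, and the labelling enzyme must find them. If nocodazole recovery conceals them, the impaired group will look best. We have no established unmasking wash for these spreads, so we use a second assay.

Divide the oocytes. After damage and recovery without microtubules, bivalents are disorganised and TUNEL can drop below repairing controls while damage persists, probably from restricted enzyme access.

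1. Collect undamaged, freshly damaged and recovered groups, each with and without nocodazole. Drug-only and immediate controls alone can miss the problem, which needs both insults and develops during recovery.
2. Score cruciform bivalents and SMC3 and SMC4 axes. Distrust intensity comparisons where structure differs.
3. Run alkaline comets, adding neutral ones for double-strand claims.
4. Calculate the fraction of induced signal remaining in each assay. Record a TUNEL drop with persistent tails as probable under-detection.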